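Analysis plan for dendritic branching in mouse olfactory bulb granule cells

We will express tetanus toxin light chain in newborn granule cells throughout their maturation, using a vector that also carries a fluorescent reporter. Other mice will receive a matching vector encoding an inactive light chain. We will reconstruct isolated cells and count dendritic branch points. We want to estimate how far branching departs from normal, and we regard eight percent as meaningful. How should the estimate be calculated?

We will add mice receiving a reporter-only vector with the same promoter. In a Drosophila interneuron, inactive toxin expressed through most of development can slightly alter branching. That evidence is limited and the cause is unknown, so we treat it as a possibility to test in mice. A control that shifted in the treatment's direction would make a two-group estimate too small.

All groups will be housed and processed together, and tracers will be blind to the vector. We will average cells within each mouse and then calculate the group means.

The primary estimate will be 100 × (active mean − reporter-only mean) / reporter-only mean. We will also report active minus inactive, which shows what the intact protein adds, and inactive minus reporter-only, which checks the control. Each will have a 95% confidence interval. We will apply no assumed correction.

We will conclude that branching is not meaningfully altered only if the primary interval lies entirely within eight percent of zero. Later experiments will retain both controls unless the control's own interval also excludes every shift that matters.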